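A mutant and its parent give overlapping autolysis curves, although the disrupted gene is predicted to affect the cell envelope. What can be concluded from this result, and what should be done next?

You can conclude only that the disruption has no detectable effect on bulk autolysis under those conditions. The gene may still affect the envelope, since many changes leave lysis untouched and related enzymes often compensate for each other.

Look first at the shape of the curves. If both fall very fast, harsh conditions may be hiding a difference, so reduce or omit any detergent. If both barely fall, try mid-log cells in 50 mM phosphate, pH 7, starting near OD600 0.6. Run them with and without 0.05% Triton X-100, at the growth optimum and moderately above it (30 and 37 °C for lactococci). Triton speeds lysis but can mask membrane-dependent differences, which warm buffer alone may reveal, though this depends on the organism. If both decline steadily without detergent and still overlap at both temperatures, three independent experiments agree and a known autolysis mutant or other control separates, accept the negative result and report the difference in rate with its confidence interval.

Next, confirm that the disruption really inactivates the gene, since insertions near the end can leave a working protein, and check that it is expressed when you harvest. One repeat with stationary cells is worthwhile.

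Then test the predicted function more directly. Microscopy for shape and chaining, plus spot dilutions on lysozyme, a beta-lactam, bacitracin, SDS and high salt, makes a cheap first screen. A suspected hydrolase calls for a zymogram, and a suspected change in surface charge for cytochrome c binding. Complement any phenotype you find. If everything matches the parent, look for a paralogue and consider a double mutant.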